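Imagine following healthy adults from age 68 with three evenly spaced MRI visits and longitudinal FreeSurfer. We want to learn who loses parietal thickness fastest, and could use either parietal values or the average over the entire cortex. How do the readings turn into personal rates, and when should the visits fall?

Model each reading as a personal straight line plus independent error of variance E. A fitted slope then has error variance E/T, where T = Σ(t − mean t)². If true slopes have variance S, reliability is S/(S + E/T).

Averaging helps only by raising S/E. Whole-cortex thickness barely beats a typical region, probably because averaging shrinks S along with E.

T, however, grows with duration squared, rising from 2 over two years to 32 over eight. So keep parietal thickness, calculate its reliability from comparable data, and scan at ages 68, 72 and 76.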